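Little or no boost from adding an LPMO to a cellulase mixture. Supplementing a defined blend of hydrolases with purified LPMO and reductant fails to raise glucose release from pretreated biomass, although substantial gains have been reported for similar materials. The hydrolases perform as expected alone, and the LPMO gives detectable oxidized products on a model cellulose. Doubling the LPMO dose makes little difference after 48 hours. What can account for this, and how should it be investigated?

The likeliest explanation is that the LPMO is short of its co-substrate, hydrogen peroxide. In most setups this forms from reductant and oxygen, so its supply sets the rate and extra enzyme adds little. Closed, full or viscous reactions run out of oxygen, and lignin can consume peroxide as well as generate it.

First, run the blend with and without LPMO, sampling at 4, 24 and 48 hours for glucose and oxidized sugars by HPAEC-PAD. With beta-glucosidase present, look for gluconic acid from C1 oxidation or the C4-oxidized dimer. Include a parallel Avicel series, which separates biomass effects from problems with the blend.

- If oxidized products stay low, improve the supply. Use about 80% headspace, good mixing and 1 mM ascorbate, and compare with peroxide fed at roughly 20 to 100 µM per hour. Feed small amounts often, because a large dose destroys the enzyme.
- If products appear early and then stop, the LPMO has been inactivated or the reductant is spent. Add fresh LPMO or reductant to separate samples at 24 hours. If only enzyme restores production, reduce the peroxide feed or reductant, remove free copper, and check stability at your hydrolysis temperature.
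- If oxidation is healthy but glucose is unchanged, the hydrolases may already be releasing all the accessible cellulose. Above about 80% conversion there is little room for a boost, so cut their dose two- to fourfold and compare earlier time points. Count oxidized sugars in the yield, and make sure beta-glucosidase is in excess, since gluconolactone inhibits it.
- If the boost appears on Avicel but never on biomass, suspect inhibitors or adsorption to lignin. Wash the solids and try blocking with BSA at 1 to 2 g/L.

Should none of this help, try a cellulose-binding AA9 with different regioselectivity at about 10% of total protein, since synergy depends on the particular pairing with cellulases. A commercial LPMO-containing cocktail run in air and under nitrogen will show whether your material benefits from oxidation at all.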